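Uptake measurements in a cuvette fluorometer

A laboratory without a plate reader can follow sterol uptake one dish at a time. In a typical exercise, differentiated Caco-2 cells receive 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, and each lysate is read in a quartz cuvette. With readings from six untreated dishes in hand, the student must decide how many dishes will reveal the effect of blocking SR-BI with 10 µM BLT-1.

Settle the tracer before counting dishes. Under these conditions, NBD signal stays near 100% of vehicle with BLT-1, although 21-methylpyrenyl-cholesterol uptake falls by over 60%. Replication cannot recover a receptor contribution that the probe misses.

1. Give each probe at 5 µM for three hours in lipid mixtures containing 2 or 5 mM taurocholate. A roughly tenfold rise at 5 mM indicates carrier dependence, whereas a slight rise suggests bypass.
2. Pilot both probes at 5 mM taurocholate with BLT-1 or vehicle.
3. Wash with buffer containing 2 mM taurocholate and lyse in 0.5% SDS. Read against lysate standards at excitation/emission settings of 330/400 nm for pyrene and 470/530 nm for NBD.
4. Calculate dish numbers from the responsive tracer's effect and variance.

These magnitudes rest on limited evidence, and laboratories disagree, so confirm them locally. NBD uptake can fall with high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages. Before calling it a passive control, test its response to carriers, ezetimibe and knockdown of SR-BI or NPC1L1.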